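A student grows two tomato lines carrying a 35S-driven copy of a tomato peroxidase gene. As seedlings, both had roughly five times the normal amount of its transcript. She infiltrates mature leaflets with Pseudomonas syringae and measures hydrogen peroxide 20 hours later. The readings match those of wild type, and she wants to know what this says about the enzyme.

1. Why would "extra peroxidase does nothing" be premature?

It assumes an unverified excess. Infection can induce the native gene enough to close the transcript gap, while 35S output may sink, hold or increase.

2. What should she measure?

She should quantify total peroxidase transcript and protein in those leaflets at 20 hours, then divide each infected line's level by that of infected wild type.

3. Could published results replace this check?

No. Findings vary between laboratories without explanation, so she must test her own lines.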